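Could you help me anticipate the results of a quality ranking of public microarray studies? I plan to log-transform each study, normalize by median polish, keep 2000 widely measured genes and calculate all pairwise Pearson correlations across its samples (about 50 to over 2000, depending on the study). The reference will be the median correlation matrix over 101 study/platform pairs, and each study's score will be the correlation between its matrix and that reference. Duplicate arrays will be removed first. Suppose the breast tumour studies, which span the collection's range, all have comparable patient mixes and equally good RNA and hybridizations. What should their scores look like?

My first thought is that equally good studies of similar patients should share the same underlying correlation matrix. But each score uses an estimate of that matrix, and I need to know whether estimating it from 50 samples instead of 2000 matters.

For a weak correlation, sampling error is about one over the square root of the sample count, which gives 0.14 with 50 samples and 0.02 with 2000. Most gene pairs are only weakly related, so I would put the spread of true correlations at roughly 0.15 to 0.2. In the smallest studies, then, the noise is almost as large as the signal. Would having two million gene pairs average it away? That makes the score stable, but the noise still inflates the variance of the matrix entries and pulls their correlation with the reference down.

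The shrinkage factor is approximately the square root of the true variance divided by the sum of true and sampling variances. Taking a spread of 0.17, I get about 0.77 at 50 samples, 0.86 at 100, 0.92 at 200, 0.97 at 500 and 0.99 at 2000. If an unlimited breast study scored 0.80, an equally good one with 50 samples would score about 0.61. For that gap to be negligible, true correlations would need a spread of around 0.5, which is implausible for a broad gene set.

So I expect the scores to rise with sample size, steeply up to about 200 samples, then flatten beyond roughly 500 at a ceiling below one, set by tissue and platform differences from the reference. Small studies will look worse despite equal quality. To rank quality, I would repeatedly subsample every study to a common size of about 50 and average those scores.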